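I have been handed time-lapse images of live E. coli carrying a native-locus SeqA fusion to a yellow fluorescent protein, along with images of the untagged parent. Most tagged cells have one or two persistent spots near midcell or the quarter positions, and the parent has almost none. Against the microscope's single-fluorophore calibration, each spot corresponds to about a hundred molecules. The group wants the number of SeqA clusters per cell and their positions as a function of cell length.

My first question is whether the tag could produce these spots by itself. That is a concern when a scarce protein gives foci only a few fluorophores bright. In that range, unfused fluorescent protein can appear stationary at plausible positions in a sizeable minority of cells, and an untagged parent will not reveal it. Reports vary between labs, so anyone working that close to the noise should check a strain expressing the tag alone.

These spots, however, each hold about a hundred molecules. A few free fluorophores that appear to pause cannot supply that much light, so the faint background cannot account for the objects I am counting. I do not need another strain for this job, and the ordinary analysis will do.

I will segment the cells, set an intensity threshold well above the single-molecule level, and confirm that the parent stays essentially empty at that threshold. Then I will count the clusters, record their positions along the long axis, and bin by cell length, reporting the variation between independent cultures.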